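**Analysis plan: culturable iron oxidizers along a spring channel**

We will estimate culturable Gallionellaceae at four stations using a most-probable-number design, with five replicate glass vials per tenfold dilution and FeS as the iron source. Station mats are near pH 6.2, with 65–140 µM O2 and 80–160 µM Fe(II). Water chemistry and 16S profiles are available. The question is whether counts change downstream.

**Vial format.** A negative vial is informative only if cells could have grown there. Liquid over flat FeS deposits cells and oxides where oxygen is almost absent, while semisolid medium undersupplies both substrates relative to these stations. Each vial will therefore contain a 0.5% agarose base, an FeS plug set to one side at 45°, and an exposed shelf. The liquid overlay will match station major ions, pH and alkalinity, beneath an air headspace.

**Acceptance.** Shelf O2 and Fe(II) will be tracked for two weeks in uninoculated vials. Plug volume and liquid depth will be revised until both approximate station values.

**Scoring.** After 14 dark days at station temperature, shelf precipitates will undergo qPCR. A positive requires Gallionellaceae copies clearly exceeding those inoculated, since rust also forms abiotically. Counts and confidence intervals will come from standard five-tube tables. Ratios to total 16S copies will not be treated as cell fractions.

**Limits.** This geometry is unvalidated for counting and may miss abundant lineages. We will treat counts as minimum estimates and compare recovered sequences with each station's community.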